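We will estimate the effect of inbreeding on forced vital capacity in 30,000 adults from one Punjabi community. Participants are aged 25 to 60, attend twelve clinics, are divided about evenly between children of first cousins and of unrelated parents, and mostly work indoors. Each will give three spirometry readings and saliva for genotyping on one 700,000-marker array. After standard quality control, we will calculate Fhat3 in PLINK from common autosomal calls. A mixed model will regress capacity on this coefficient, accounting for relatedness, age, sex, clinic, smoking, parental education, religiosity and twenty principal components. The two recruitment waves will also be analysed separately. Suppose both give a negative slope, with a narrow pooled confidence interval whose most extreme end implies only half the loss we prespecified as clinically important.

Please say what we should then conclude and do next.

The narrow interval is persuasive only if bias is unlikely to be hiding a larger loss. Children of first cousins may differ from the other participants in childhood nutrition, household smoke and subcaste as well as homozygosity. Parental education, religiosity and principal components capture only part of that, and agreement between waves is little protection, since both would inherit the same social pattern. However, if cousin marriage accompanies disadvantage, the remaining bias would exaggerate the loss. To conceal an important effect, those families would need an unmeasured advantage worth at least half the clinical threshold. Landholding could work in that direction, but so large a benefit after adjustment seems unlikely.

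Measurement is a weaker worry. Common markers miss rare recessive alleles, but recent parental relatedness produces long segments in which rare and common variants become homozygous together, so Fhat3 on this array should track the relevant burden well. Random variation in spirometry effort would widen the interval without flattening the slope, and clinic differences are already modelled. Leaving height out is also appropriate for the total effect, because reduced growth is one route to smaller lungs.

What remains less certain is whether the small loss is genetic at all. The existing data can help, since the roughly 15,000 children of first cousins share a marriage background yet vary considerably in realized inbreeding, much of it through chance inheritance.

I would conclude that inbreeding is associated with slightly lower vital capacity, and that a clinically important average loss is unlikely over the range sampled in this community. That leaves room for serious recessive disease in individual families. Refit the same model among the children of first cousins, treating a similar slope as support for a causal reading and a clearly flatter one as a sign of confounding. Then write it up either way, without further recruitment.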